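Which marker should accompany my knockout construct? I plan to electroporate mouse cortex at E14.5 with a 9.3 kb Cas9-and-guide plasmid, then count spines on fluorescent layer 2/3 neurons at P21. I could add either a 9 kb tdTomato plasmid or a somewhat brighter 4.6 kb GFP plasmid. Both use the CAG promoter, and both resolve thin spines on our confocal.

**Best answer:** Brightness is what most people would ask about, but either marker shows your spines.

More important, you will see one molecule and assume that another arrived with it. When a field pulls a mixture through a meshwork, compact components tend to outrun bulky ones, so the farthest destinations receive only part of the mixture.

Embryonic cortex probably sieves DNA in this way. Large plasmids favour later-born, superficial neurons, whose progenitors lined the ventricle, while small ones also label earlier-born, deeper neurons that were already leaving. Dilution of the large plasmid would predict the reverse. With the GFP, you would count a deep fringe of cells lacking Cas9 as knockouts and underestimate any spine phenotype.

Take the 9 kb tdTomato. Unequal lengths are useful for staggering cohorts, but co-expression calls for equal mobility. Run both preparations uncut on a gel to confirm similar supercoiling, handle them cold, and keep total DNA at or below about 4 µg/µL. Before counting spines, pilot the tdTomato with a green reporter of the same length. The colours should coincide, with no difference in distance from the pia within each brain.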